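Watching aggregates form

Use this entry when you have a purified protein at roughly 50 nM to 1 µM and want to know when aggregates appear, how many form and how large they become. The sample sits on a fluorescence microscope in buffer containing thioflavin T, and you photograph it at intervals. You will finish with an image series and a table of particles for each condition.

A reporter added before assembly can alter the reaction it reports. With dilute full-length p53, even 10 µM ThT can inhibit aggregation, so the first two steps matter most.

1. Begin with 1 µM ThT, checking the filtered stock by absorbance. This shows single p53 aggregates without significantly affecting their formation. Do not copy staining recipes or aim for excess dye, since neither choice considers growth.
2. Test your own protein, because this starting value rests on p53 alone. At the lowest protein concentration that aggregates measurably, run 0, 0.5, 1, 5 and 10 µM dye.
3. Equalize ThT at the endpoint, or brighter staining may conceal inhibition. Adopt the lowest level that works live and matches the zero-dye reaction in counts, areas and intensities.
4. If spots are faint, average about 50 frames of 50 ms and bandpass filter, which improves detection without altering the chemistry.
5. Grow samples in the sealed, humidified imaging chamber, because sticky aggregates transfer poorly.
6. Pilot for up to 72 hours, because dilute reactions can be slow.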